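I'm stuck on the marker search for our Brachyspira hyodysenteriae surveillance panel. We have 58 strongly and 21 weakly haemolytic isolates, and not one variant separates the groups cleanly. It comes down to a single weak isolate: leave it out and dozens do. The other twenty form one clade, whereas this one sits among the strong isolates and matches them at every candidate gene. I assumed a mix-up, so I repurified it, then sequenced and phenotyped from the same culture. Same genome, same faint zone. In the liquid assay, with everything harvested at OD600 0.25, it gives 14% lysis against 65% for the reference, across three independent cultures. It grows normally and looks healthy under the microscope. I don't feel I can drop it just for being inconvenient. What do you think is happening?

My best bet is that this isolate is strongly haemolytic, but only in denser culture. Some B. hyodysenteriae strains look weak on agar and at OD600 0.25, yet match the reference by about 0.55. That would fit its position in the tree and its strong-type genes. Your repeats make a mix-up very unlikely, but they all tested the same density.

Harvest three independent cultures at both OD600 0.25 and 0.55, alongside the strong reference and a member of the weak clade, and compare at each density. Dilute the supernatants if lysis saturates. The 0.55 is only a working value, so sample later if activity is still rising. If it catches up, record it as strong and flag it as density dependent. Until then, leave it unresolved, since relabelling by genotype would make your search circular.

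If it stays weak, it probably got there independently, and with two origins no single variant need separate the groups. Compare it with its closest strong relatives across the whole genome. Look first for unique frameshifts, premature stops and substitutions in regulators or export genes, then at the regions upstream of your candidates. If nothing stands out, get a long-read assembly, because short-read SNP calling can miss insertions, rearrangements and gene or plasmid loss. Take RNA for RT-qPCR of the haemolysin genes, including hlyA. Persistently low transcripts would suggest a promoter or regulator, while normal transcripts would point towards export, processing or a gene outside your list.

Either way, report the search with and without this isolate. Your dozens of variants may mostly be clade markers, since those twenty probably represent one evolutionary event. Validate the hits on independent isolates, describe them as markers of that lineage, and keep blood agar in the surveillance workflow to catch other weak types.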